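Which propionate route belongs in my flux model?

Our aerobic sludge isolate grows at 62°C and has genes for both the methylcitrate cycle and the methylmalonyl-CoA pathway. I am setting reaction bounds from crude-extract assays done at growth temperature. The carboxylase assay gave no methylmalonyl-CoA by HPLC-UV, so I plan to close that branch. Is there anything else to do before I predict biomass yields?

People commonly turn an undetected product into a zero bound, but that assumes the product survives long enough to be seen. Hot extracts can hydrolyze methylmalonyl-CoA to methylmalonate, which your UV method misses. With a half-life of one minute, only about a seventh of ten minutes' production would remain. You could be deleting the working route.

Look for that free acid first. Searching only for succinate can fail, because hydrolysis may get ahead of the mutase.

Redo the assay with 40 mM NaH¹³CO₃, stopping aliquots at 0, 5 and 10 minutes. Blow them dry with nitrogen, avoiding hot acid, and silylate in equal volumes of MTBSTFA and dry acetonitrile for 30 minutes at 70°C. On GC-MS, distinguish methylmalonate from succinate with standards and calculate area(290) − 0.24 × area(289), checking the factor on unlabeled material.

A rising value that needs ATP and propionyl-CoA means the branch stays open, although it supplies no numerical bound. This approach has had little testing across organisms, so check what spiked thioester becomes in yours. Then use labeled propionate in growing cells to establish which route they use.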